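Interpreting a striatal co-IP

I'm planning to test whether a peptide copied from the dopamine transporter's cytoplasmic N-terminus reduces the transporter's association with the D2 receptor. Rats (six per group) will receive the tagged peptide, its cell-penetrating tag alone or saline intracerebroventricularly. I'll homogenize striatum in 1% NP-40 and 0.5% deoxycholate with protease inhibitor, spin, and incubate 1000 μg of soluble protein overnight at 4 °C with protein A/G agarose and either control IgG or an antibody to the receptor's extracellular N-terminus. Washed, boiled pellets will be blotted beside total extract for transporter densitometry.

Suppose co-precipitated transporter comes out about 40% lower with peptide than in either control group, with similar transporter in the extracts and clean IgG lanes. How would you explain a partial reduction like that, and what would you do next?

If this result misled me despite clean IgG lanes and equal transporter inputs, where would the error be? Neither control shows how much receptor reached the beads. Capturing less D2 from peptide-treated rats would make intact complexes look disrupted.

To explain the whole result, though, capture would have to fall by about 40% specifically in that group. The antibody recognizes the receptor's extracellular N-terminus, while the peptide copies an unrelated sequence and should compete at the cytoplasmic face, so epitope masking seems unlikely. Internalized receptor should still dissolve in these detergents, and I see no particular reason to expect that much receptor loss after brief treatment. The tag-only group covers effects of the carrier.

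I also wonder about complexes dissociating or reforming overnight, once the peptide is diluted. That could shift the percentage, but shared handling is unlikely to create a peptide-specific drop, and reassociation would tend to shrink it.

I would therefore read this as the peptide reducing transporter association with D2. A partial effect is what I'd expect: peptide spreading from the ventricle reaches the striatum unevenly, gets degraded and competes reversibly with a neighbouring membrane protein, while homogenization pools well-exposed and poorly exposed tissue. The remaining 60% needn't imply a second binding site. Next I'd probe the same pellets for D2 and express transporter per captured receptor, expecting the reduction to hold. Then I'd vary dose and timing alongside a scrambled peptide, and measure surface transporter and synaptosomal dopamine uptake for functional consequences.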